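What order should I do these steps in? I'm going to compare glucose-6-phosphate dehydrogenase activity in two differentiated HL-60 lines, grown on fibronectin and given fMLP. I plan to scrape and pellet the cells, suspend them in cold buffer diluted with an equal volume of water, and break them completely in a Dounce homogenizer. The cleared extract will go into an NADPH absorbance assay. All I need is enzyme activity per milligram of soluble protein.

Your order is fine, and so is the diluted buffer.

Half-strength solutions become an issue when someone uses them to raise membrane tension in living cells. Attached HL-60 cells in chemoattractant keep their polarity at 140 mOsm, with no measurable gain in tether force, whereas 70 mOsm increases force and depolarizes them. That response varies among labs, which is why people studying tension should measure force before and after several dilutions.

You are breaking the cells open to collect an enzyme. The water only helps the homogenizer, and nothing you will conclude depends on the tension the membrane reached beforehand.

Wash the pellets in cold PBS and resuspend equal cell numbers in equal volumes of your diluted buffer, with protease inhibitors. Leave them on ice for about ten minutes, homogenize both lines identically, and spin out the debris in the cold. Follow absorbance at 340 nm with glucose-6-phosphate and NADP⁺, subtracting a blank without substrate. Convert the initial slope to a rate of NADPH formation and divide by the milligrams of protein added.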